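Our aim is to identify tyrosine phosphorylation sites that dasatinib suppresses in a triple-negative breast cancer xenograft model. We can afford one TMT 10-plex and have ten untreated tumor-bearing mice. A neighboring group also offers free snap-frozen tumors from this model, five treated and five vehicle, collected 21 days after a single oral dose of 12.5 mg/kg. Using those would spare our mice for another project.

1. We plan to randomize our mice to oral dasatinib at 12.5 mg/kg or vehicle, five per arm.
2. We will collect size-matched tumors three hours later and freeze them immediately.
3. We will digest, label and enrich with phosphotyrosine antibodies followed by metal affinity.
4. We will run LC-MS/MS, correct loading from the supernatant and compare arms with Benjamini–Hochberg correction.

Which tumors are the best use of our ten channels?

The free tumors match the model, dose and group size, so what concerns me is the 21 days between a single dose and collection. Dasatinib is a reversible inhibitor with a half-life of a few hours in mice. As it clears, SRC family kinases and its other targets resume work, and their substrates are phosphorylated again. I would expect suppression to be strongest within the first few hours and largely gone in about a day.

Three weeks therefore gives the effect no chance to accumulate. Could something persist anyway? One dose might leave a small difference in growth or cell composition, but any resulting phosphotyrosine changes would be remote consequences, and would not identify the sites the drug suppresses. Finding no difference would be equally uninformative. Mixing the two sources does not help me either, because it takes channels from the useful comparison and adds another group's handling as a variable.

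Next I ask whether three hours at 12.5 mg/kg is enough. Oral absorption is quick and tyrosine phosphorylation turns over in minutes, so that interval should allow the drug to reach the tumor and act, while leaving little time for protein abundance to change. Waiting much longer risks recovery and feedback signaling. Dasatinib is potent enough that I expect this dose to inhibit its main targets substantially, and a higher one would increasingly recruit weaker targets.

The other hazards I can see are already covered. Immediate freezing limits the phosphorylation changes caused by ischemia, and size matching limits differences in hypoxia and necrosis. Normalizing to the enriched peptides could erase a real, widespread fall in phosphotyrosine, but the outline corrects loading from the supernatant. Five per arm may miss subtle changes after correction for multiple testing, though strongly suppressed sites should stand out within a single plex.

I would decline the free tumors and use all ten channels on your own mice, five given dasatinib and five given vehicle, collected at three hours. I am very confident in that choice, and would run the outline as written.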